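A microscopist naturally assumes that an undrugged brain slice is unstimulated. Yet its neurotensin receptors may already have moved inside the cells, probably because cutting releases the tissue's own peptide. An activating drug then has fewer receptors left to move.

Similarly, human UDP-glucose dehydrogenase made in bacteria emerges holding a metabolite that mimics its natural inhibitor, so it lags before any inhibitor is added. In both cases, the preparation has given the control a dose of the treatment.

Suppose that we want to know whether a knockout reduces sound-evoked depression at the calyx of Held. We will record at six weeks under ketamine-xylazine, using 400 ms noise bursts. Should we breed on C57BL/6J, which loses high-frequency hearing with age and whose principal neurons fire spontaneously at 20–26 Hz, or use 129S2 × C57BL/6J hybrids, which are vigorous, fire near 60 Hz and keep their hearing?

Here too the baseline contains the treatment, leaving less for the experimenter to change. Sound acts through spikes, and spontaneous spikes correspond to the released peptide or the bacterial metabolite. Hybrid synapses depress very little during sound, probably because they are depressed already, so a real knockout effect could be missed.

Choose C57BL/6J, record at 30–60 days, and confirm hearing with auditory brainstem responses. Since firing cannot be washed away like a metabolite, measure it in every cell and compare genotypes separately below and above 20 Hz. Quiet wild-type cells should fall to about 60% of baseline. Only a third to a half of cells will be quiet, so breed accordingly.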